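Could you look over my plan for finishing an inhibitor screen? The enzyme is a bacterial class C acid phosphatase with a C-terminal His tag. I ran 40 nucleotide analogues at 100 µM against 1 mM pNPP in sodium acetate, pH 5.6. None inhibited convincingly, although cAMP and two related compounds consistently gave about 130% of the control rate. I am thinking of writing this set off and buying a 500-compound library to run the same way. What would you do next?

The rise to 130% is what catches my eye, because it suggests that those compounds interact with the enzyme, and you have only watched them at pH 5.6. A ligand can stimulate at the acidic optimum and inhibit at pH 8. Vary pH on all 40 before buying anything.

1. Make 50 mM sodium acetate at pH 5.6 and Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Include your intended working pH if it differs, and avoid phosphate.

2. Find a linear time course in each, beginning with 15 nM enzyme and 1 mM pNPP. If pH 8 is sluggish, use more time or enzyme. Do not abandon it.

3. Run every compound in every buffer at 100 µM, adding 1 mM for possible weak binders that dissolve.

4. Transfer timed 60 µL samples into 100 µL of 3 M NaOH and read at 405 nm. Unquenched nitrophenol colour differs between buffers. Subtract enzyme-free blanks and divide by the vehicle rate at the matching pH.

5. Retain whatever reproducibly inhibits beyond control scatter in any buffer, and note the pH. Averaging would let stimulation cancel inhibition. Reject only compounds that inhibit nowhere.

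6. Give the three stimulators a dose series across pH. Also test tag-free protein and run size-exclusion chromatography, since a tag can change both assembly and ligand response.

7. At the inhibitory pH, vary substrate (S) and inhibitor (I), and compare v = Vmax·S/[Km(1 + I/Ki) + S] with other inhibition models. Measure Km at each pH, because a Km shift alone changes percentage inhibition. Repeat in a second buffer, then favour the inhibitory pH for further work.

The evidence for reversal is narrow and its cause is unknown, so I cannot promise hits. This rerun will show whether you already own some.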